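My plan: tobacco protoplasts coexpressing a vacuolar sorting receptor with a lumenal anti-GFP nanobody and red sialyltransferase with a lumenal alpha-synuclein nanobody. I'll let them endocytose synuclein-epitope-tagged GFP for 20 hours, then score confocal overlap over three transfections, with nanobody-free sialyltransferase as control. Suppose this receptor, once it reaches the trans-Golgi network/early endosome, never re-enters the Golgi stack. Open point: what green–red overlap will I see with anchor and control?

I expect low overlap with both anchor and control, and no meaningful difference between them. Green should mark the trans-Golgi network/early endosome and later endosomes, while red stays in the Golgi stacks.

The GFP comes from outside, so it labels only receptors that have already left the stack. Newly made receptors passing the anchor carry no GFP and cannot be bridged to it. Since labelled receptors never return, the anchor has nothing to trap.

Could the receptor instead drag anchors out of the Golgi and create false overlap? It would first have to bind them, and the GFP bridge is in a different compartment. Only anchors that had already escaped could be caught. Sialyltransferase is concentrated in the stack, so these should be a small fraction, too faint to shift the overall pattern.

Some apparent overlap will arise because the trans-Golgi network sits close to the stacks, but the control shares that geometry. Across the three transfections, I should see green puncta beside or apart from red ones in both conditions.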